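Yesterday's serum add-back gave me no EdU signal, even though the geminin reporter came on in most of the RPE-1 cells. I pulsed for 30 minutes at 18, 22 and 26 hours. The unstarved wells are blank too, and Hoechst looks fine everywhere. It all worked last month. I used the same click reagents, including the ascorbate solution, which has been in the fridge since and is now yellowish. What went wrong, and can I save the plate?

Your ascorbate has almost certainly oxidised, and the plate can probably be saved. Yellowed ascorbate no longer reduces copper efficiently, so the click reaction fails, but the incorporated EdU remains available.

1. Wash the fixed cells two or three times with PBS, removing any azide-containing storage buffer.
2. Dissolve sodium ascorbate freshly in water at 100 mM, about 20 mg/mL. It should be essentially colourless.
3. Use your usual recipe, or mix PBS, 2 mM copper sulfate, about 5 µM dye azide and 10 mM ascorbate (final concentrations). Add the ascorbate last and use within 15 minutes.
4. Test one unstarved well for 30 minutes at room temperature in the dark, then wash and image. Roughly a third of nuclei should light up.
5. If they do, stain the rest with a new mix and repeat the Hoechst.

If the test stays blank, try fresh azide and copper, ideally alongside spare cells from a successful labelling. If only those cells stain, suspect yesterday's EdU dilution or missed permeabilisation. You can permeabilise again with 0.5% Triton X-100 for 20 minutes, but a failed pulse means repeating the experiment.

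Image the geminin reporter before restaining, because working click chemistry can quench fluorescent proteins.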